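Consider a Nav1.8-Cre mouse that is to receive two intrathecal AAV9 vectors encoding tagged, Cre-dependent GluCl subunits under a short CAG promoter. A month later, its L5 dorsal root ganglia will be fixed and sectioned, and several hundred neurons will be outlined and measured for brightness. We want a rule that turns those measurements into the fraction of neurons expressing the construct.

Measured brightness equals tag signal plus background. These vectors give weak antibody signal despite working channels, so expressing and non-expressing cells can overlap, making counts depend on the cutoff. Uninjected tissue supplies background alone, so compare against it and keep antibodies if positives separate clearly.

Overlap calls for another signal, and eGFP-probe RNAscope provides a countable one from either subunit's mRNA. A negative-control probe supplies its background, giving the cutoff: mean plus two standard deviations. Leak also contributes, so score injected Cre-negative mice identically. Report neurons above the cutoff divided by all neurons, with leak alongside.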